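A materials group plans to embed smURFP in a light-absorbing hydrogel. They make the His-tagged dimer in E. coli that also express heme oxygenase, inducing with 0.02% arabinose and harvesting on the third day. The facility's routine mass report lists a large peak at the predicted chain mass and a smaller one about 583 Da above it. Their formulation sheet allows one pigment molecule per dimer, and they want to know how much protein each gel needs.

The required amount follows from how the two peaks arise. Suppose a culture makes P chains and supplies B biliverdin molecules for attachment. Every chain has one site, so the loaded fraction f can exceed neither 1 nor B/P. If attachment is efficient,

f ≈ min(1, B/P).

Nothing here fixes f at one half. Stronger induction raises P, and unless B keeps up, f falls. For smURFP, anticipate roughly 0.2 under strong induction and upward of 0.8 with tenfold less inducer. The formulation sheet can thus be wrong in either direction. The supply model is an inference and these sizes are thinly supported, so each expression system must be checked directly.

Denaturing LC-MS separates dimers into chains while preserving covalent bonds. Empty chains give an intensity I(apo) = k(1 − f), and loaded chains, 583 Da heavier, give I(holo) = kf. If they ionize similarly, k cancels:

f = I(holo)/[I(apo) + I(holo)].

This would fail for a noncovalent pigment, which would fall off. Fluorescence alone cannot substitute, since it contains no term for empty chains. A dimer averages 2f pigments, so f above 0.5 requires some dimers to carry two.

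These relations lead to the following steps.

1. Sum the raw scans over the elution of both species, deconvolute and calculate f.
2. Reduce P, which offers the largest gain. Repeat the expression at 0.002% arabinose, measure f again, and choose on both loading and yield.
3. Raise B to approach f = 1. Shake the gently induced protein at 40 µM with 400 µM biliverdin in PBS with 10% fetal bovine serum at 37 °C for 24 hours. Success is uncertain with mostly empty stocks or variants defective in attachment.
4. Repurify on nickel and remeasure, looking for a smaller apo peak and more pigment absorbance per unit protein.
5. For n moles of pigment per gel, add n/f moles of chains.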